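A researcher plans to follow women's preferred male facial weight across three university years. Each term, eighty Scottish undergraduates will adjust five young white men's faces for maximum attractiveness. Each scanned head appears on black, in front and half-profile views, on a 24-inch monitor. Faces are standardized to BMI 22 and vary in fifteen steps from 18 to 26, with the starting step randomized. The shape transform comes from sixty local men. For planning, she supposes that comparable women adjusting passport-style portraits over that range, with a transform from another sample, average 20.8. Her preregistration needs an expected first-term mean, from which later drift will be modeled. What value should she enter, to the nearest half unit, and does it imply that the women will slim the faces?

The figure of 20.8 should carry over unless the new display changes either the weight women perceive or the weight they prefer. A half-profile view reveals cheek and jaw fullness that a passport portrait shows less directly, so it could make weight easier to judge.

Would a given step on the slider also look like the same weight in both displays? Observers never see BMI itself, only an image, and a scanned head seen from two angles need not give the impression that a portrait of the same man does. Women with identical tastes could therefore choose different numbers. Matching the raters and the range does not secure the transfer.

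Logic establishes that much, but gives neither the sign nor the size of any difference. Those are matters of experimental measurement. Women settle on a heavier male face with two-view 3D heads than with frontal photographs, by a little under one and a half BMI units. By comparison, using another sample of men for the transform barely moves the result. The cause has not been isolated, and the evidence covers only a few young white men's faces.

Adding that offset to 20.8 gives about 22.2, so she should enter 22.0. This implies that the women will leave the faces at about their standardized weight on average, with no expected slimming. A short pilot in which the same volunteers adjust both portraits and scans would show whether the offset holds for her images.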